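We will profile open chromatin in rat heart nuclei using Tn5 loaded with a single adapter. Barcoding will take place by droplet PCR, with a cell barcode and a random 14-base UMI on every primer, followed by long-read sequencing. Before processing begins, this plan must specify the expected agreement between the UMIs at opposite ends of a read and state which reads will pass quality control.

These reads arise from strands whose complementary adapters can pair, probably allowing an untagged end to copy the strand's own barcode and UMI. We therefore anticipate agreement in most dual-barcode reads, far above the 4^(−14) predicted by independence. Because the approximate 80% expectation rests on one platform, we will measure ours.

After reverse-complementing one tag, we will call matches using an edit-distance cutoff that few within-cell shuffled pairs meet. Matching reads will pass, with their copies correcting each other. Unmatched and single-barcode reads will pass without mutual UMI correction.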